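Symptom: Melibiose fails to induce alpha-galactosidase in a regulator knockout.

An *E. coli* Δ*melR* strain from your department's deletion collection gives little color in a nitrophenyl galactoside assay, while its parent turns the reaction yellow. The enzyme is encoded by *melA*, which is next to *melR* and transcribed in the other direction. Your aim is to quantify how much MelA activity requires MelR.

The usual response is to credit the whole drop to MelR, but this assumes that *melA* survived strain construction. A deletion that clips its promoter or coding sequence could give the same pale reaction.

First, position the construction primers' homology arms on the parental sequence and compare the intervening DNA with current annotations on each strand. If any of *melA* or its control region is missing, this strain cannot measure regulation. Replace it with a narrower, sequence-confirmed deletion inside *melR* that leaves those elements whole, and measure again.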